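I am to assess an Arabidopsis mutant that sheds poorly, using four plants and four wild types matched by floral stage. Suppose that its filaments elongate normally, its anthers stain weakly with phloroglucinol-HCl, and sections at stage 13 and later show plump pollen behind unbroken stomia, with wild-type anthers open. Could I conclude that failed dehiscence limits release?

I might worry about picking immature flowers, but stage matching and the later sections cover that.

The faint colour reminds me that a selective probe can report a substance missing when it has only changed form. Anthers can lose this staining, probably through altered lignin composition, yet remain autofluorescent and open normally, with abortion explaining the lack of pollen. Colour alone, even with genetic rescue, wouldn't make an opening defect likely.

For that to fool me, though, I'd have to be deducing closure from the stain. Here I would see the closure itself, with pollen still inside, which is exactly the evidence the diagnosis needs.

So I could. I'd attribute poor release to failed dehiscence, show the sections beside wild type, and describe the weak staining as an accompanying trait.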